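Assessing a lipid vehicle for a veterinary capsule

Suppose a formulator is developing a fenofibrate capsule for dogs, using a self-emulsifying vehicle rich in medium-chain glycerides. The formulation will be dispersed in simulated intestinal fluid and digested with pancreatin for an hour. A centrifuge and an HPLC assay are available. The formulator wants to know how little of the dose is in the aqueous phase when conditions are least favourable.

The last sample cannot be assumed to give that figure. In a lipid-rich, medium-chain vehicle digested in fasted medium, tolfenamic acid and its decyl phenylalanine ester salt pass into dense oil and some precipitate within minutes. Most of the salt's drug is aqueous again after an hour, so the beginning and end conceal the low point. This pattern is not established for fenofibrate, which needs its own check.

Run replicate digestions, withdrawing samples immediately before enzyme and after 5, 15 and 60 minutes. Stop lipase activity straight away, centrifuge everything under the same conditions, and collect the aqueous layer without any oil lying above the pellet. Correct the concentrations for dilution. If either early value is clearly below both ends, endpoint sampling misses a trough.

Is an early sample sure to catch the minimum? No. A clear dip reliably shows that the endpoint is not the worst case, but 5 minutes is only a time worth trying first, and the true minimum may lie elsewhere. Choose the routine early time from the fenofibrate profile, and retain it alongside the pre-enzyme and final samples.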